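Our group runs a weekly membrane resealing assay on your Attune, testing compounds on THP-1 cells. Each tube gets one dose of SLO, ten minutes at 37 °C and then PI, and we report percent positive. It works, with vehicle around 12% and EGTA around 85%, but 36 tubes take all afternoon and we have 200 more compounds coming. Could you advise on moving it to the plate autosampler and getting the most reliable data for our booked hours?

I'd switch to a fixable viability dye and bring fixed plates to the autosampler. A plate takes roughly 45 minutes to read, so live cells in PI can drift, whereas fixed plates can be batched before your booking.

Before scaling up, check whether you're missing partial inhibitors, since slow cells can catch up by ten minutes or stain only dimly. This doesn't hold everywhere, so compare vehicle and reduced calcium at two and ten minutes across several SLO doses, gating just above the no-toxin peak. Screen where they separate best.

Seed 100,000 cells per well in 96-well U-bottom plates, with 80 compounds, six wells each of vehicle and EGTA, and four without toxin spread throughout. Add SLO cold by multichannel, warm on a plate block for your chosen time, then chill. Wash and stain for 20 minutes in cold, protein-free PBS, wash, fix in 2% formaldehyde and resuspend in 200 µL. Duplicates of 200 compounds fit on six plates.

Start by acquiring 50 µL at 200 µL/min with one mix and one rinse, aiming for at least 5,000 cells. First compare a control plate with your tubes, looking for a Z′ above 0.5. If fixation narrows the window or hides dim staining, keep PI and read chilled half plates.

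Use single-use aliquots from one SLO lot, and retitrate in plates. For inhibitors, vehicle cells should be just beginning to fail, but aim for 40 to 50% positive if you want enhancers. Normalize to each plate's controls, then retest hits as dose responses with and without SLO to exclude toxicity and compound fluorescence.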